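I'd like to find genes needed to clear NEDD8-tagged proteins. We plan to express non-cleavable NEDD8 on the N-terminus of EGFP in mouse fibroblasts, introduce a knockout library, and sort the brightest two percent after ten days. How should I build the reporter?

Your sort treats light as a measure of protein, with another domain attached to the part that glows. A close neighbour can keep a fluorescent protein dim, probably by hindering folding or chromophore maturation, and then molecules accumulate unseen.

Here the neighbour is NEDD8, which leaves EGFP nearly dark in mammalian cells when joined straight to its N-terminus. Knockouts that stabilize that fusion could stay below your gate, and you would discard the very cells you want.

Put an eight-residue spacer between the domains, which can restore fluorescence while keeping turnover fast. Try two candidates, since the evidence rests on one. Before screening, force accumulation in your fibroblasts with the ubiquitin E1 inhibitor MLN7243, at 10 µM for two to three hours. Divide the gain in mean fluorescence by the gain in band intensity on a GFP blot, and compare with a known fluorescent, destabilized GFP. If yours is severalfold dimmer, redesign the spacer before introducing the library.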